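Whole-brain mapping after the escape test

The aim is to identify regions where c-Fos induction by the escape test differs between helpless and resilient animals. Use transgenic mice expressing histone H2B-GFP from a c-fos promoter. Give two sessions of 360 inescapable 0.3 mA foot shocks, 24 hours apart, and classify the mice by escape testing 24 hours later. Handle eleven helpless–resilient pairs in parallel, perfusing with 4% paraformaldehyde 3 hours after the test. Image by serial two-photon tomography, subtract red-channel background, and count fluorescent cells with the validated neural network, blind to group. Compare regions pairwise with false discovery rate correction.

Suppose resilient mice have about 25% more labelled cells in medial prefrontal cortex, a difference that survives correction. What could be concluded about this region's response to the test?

Your reporter's lifetime needs setting against your schedule. Native c-Fos protein largely disappears within several hours, but H2B-GFP enters chromatin and, in nondividing neurons, persists for days to weeks. Your shock sessions fall only about 27 and 51 hours before perfusion. Even with a half-life as short as two days, roughly half to two-thirds of their label would remain.

Those 720 shocks probably drive at least as much prefrontal labelling as one escape test, and a cell already above threshold adds nothing to the count when reactivated. If earlier label supplies half the count, a 50% difference in that component produces your entire result with identical test responses. Equal shock exposure does not cancel this, because mice that prove resilient may have responded differently during training. The promoter could report induction faithfully and still mislead you about its timing.

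You could conclude that resilient mice accumulated more labelled prefrontal cells across baseline life, training and testing, but not that the test induced more c-Fos there. To establish that, stain native c-Fos about 90 minutes after testing, or use a short-lived reporter, and include shocked but untested mice to measure carryover.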